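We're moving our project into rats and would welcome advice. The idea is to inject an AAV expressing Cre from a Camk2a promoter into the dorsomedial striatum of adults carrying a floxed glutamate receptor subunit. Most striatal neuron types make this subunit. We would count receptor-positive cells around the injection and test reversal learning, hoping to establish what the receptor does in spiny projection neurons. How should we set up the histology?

Design it to show whether cholinergic interneurons are hit. In mice, the BAC Camk2a-iCre line recombines in roughly 80% of them. A viral promoter in rats can behave differently, so measure its reach. These cells are such a small share of the striatum that an overall receptor count would hide their deletion.

Inject a pilot group at your intended dose, with a Cre reporter capable of labeling any neuron, and wait as long as you will in the main experiment. Stain for choline acetyltransferase (ChAT) and find the fraction of ChAT-positive cells labeled within the injected area.

Then co-stain matched sections from floxed rats given Cre or control virus for ChAT and the subunit. Count each marker separately per square millimeter, and score the subunit within ChAT-positive cells. Its loss there, with unchanged ChAT density, indicates deletion in living interneurons.

If the interneurons are unlabeled and keep the subunit, proceed with this vector. If they lose it, count them as possible contributors and use a more selective deletion before assigning reversal deficits to spiny neurons.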